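Two bottles of pectin sold as differing in methylation may also hold chains of very different lengths. Enzymes that cut pectin often work faster on the shorter products, though that link is only a correlation. A fragmented, heavily methylated product can therefore make an enzyme seem to prefer methyl groups.

Likewise, disease genes can look unusually connected beside random genes in a protein interaction network. But they are concentrated in certain biological functions, which have unusual connections of their own, so disease gets credit for some of what function contributes. In both cases, the groups differ in a second quantity that moves the measurement.

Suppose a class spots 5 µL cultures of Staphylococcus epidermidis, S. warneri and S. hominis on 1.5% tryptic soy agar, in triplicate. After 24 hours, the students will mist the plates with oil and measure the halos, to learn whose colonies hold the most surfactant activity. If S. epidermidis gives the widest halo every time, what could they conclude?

The score is a distance, and the things covering that distance may differ. Whatever travels readily will then score well, even with modest activity.

| Case | Score | Claimed property | Other contributor |
|---|---|---|---|
| Pectins | Cleavage rate | Methylation preference | Probably chain length |
| Genes | Connections | Link to disease | Function |
| Colonies | Halo width | Surfactant activity | Mobility |

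The class could conclude that S. epidermidis surfactant reaches farthest. Calling its colonies the most active might shortchange another species, probably because poorly soluble surfactant peptides (phenol-soluble modulins) linger where they are made.

A staphylococcus with a smaller halo can have the most active extract. Pectins and genes can be matched on the second quantity, but mobility is unmeasured here, so add an assay that bypasses it. Vortex each unsprayed colony from a parallel plate in 500 µL of sterile water for 10 seconds. Put 20 µL on Parafilm and measure its diameter after one minute, with water and 1% SDS as controls. Rank each assay separately, using halos for reach and drops for activity recoverable from the colony.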